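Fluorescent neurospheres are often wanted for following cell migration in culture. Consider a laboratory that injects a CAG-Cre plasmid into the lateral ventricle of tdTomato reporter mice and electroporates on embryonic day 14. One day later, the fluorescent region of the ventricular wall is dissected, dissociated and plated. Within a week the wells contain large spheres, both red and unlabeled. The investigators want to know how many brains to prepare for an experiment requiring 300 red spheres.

The calculation depends on whether the plasmid reaches sphere-forming cells. In adults, ventricular electroporation largely marks the ependymal layer, whose labeled cells yield a few neurons in vivo and only transient 5-10-cell clusters in vitro. A GFAP promoter and an eight-week chase do not overcome this, so adult work requires a different approach, namely tamoxifen-induced GFAP-CreERT2.

Here the animals are embryos. At day 14 the ventricle is lined by radial glia, which take up plasmid and can themselves form spheres. A mature ependymal layer has yet to develop. Electroporation is therefore appropriate, and ordinary scaling applies.

Define a minimum sphere diameter, and count labeled and total spheres from about three brains. Passage a sample of the red spheres to confirm self-renewal. With p as the labeled fraction, the number of brains required is 300 / (p × spheres per brain). Round upward, allow for embryos that are lost or poorly electroporated, and keep the dissected region and plating density consistent between preparations.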